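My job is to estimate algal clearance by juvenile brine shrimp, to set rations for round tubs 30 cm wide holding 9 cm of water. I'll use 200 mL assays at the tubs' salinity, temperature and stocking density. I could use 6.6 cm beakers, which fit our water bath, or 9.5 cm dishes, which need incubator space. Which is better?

I'm using a small enclosure to predict what swimmers do in a large one. If its proportions alter their movement, I'll export a feeding rate that belongs to my glassware.

Water depth divided by diameter is 0.3 in the tubs and dishes, but 0.9 in the beakers. Daphnia and Moina clear less at the higher ratio, probably because they climb and rest more. I can only suspect this of brine shrimp, but beakers might lead me to underfeed.

Since shape can change grazing at equal volume, I'll choose the dishes and preserve the tubs' ratio. Running both small shapes once, with six grazed vessels and six shrimp-free controls each, should show whether these animals are sensitive. Matching the ratio doesn't match absolute depth, so I'll also check clearance in actual tubs before fixing the ration.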